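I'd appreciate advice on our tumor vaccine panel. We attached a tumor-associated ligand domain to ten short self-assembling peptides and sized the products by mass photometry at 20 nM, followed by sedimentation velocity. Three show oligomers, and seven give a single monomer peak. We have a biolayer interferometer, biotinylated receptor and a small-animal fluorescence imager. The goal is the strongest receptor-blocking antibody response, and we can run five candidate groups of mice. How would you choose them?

I would start with all ten still eligible. Your instruments, like light scattering, report assembly in buffer, and mass photometry works at dilutions where weak oligomers readily fall apart. A fusion that looks monomeric can still be a much better immunogen than the unfused domain. It may associate in crowded tissue or engage antigen-presenting cells, though the reason is unsettled. Unless you need a defined particle or an oligomer-dependent epitope, a monomer peak should eliminate nothing.

First, reject anything that is impure, precipitates, yields too little or no longer binds the receptor. Keep the size records and the monomeric material.

Second, load receptor onto streptavidin sensors and dip them into equimolar fusion or unfused domain, say 200 nM for two minutes. Follow dissociation for fifteen minutes, subtracting a reference sensor for drift. Divide each response R by its starting dissociation value R0 and plot ln(R/R0) against time. Simple binding gives a slope of −koff. Do about six repeats, because a real difference may barely exceed the scatter. Give credit for slower release, but do not exclude a construct for lacking it.

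Third, if you can spare a few mice, inject comparably labeled fusion and unfused domain into opposite footpads. Image both popliteal nodes for at least 72 hours and compare within each animal. The order at 24 hours can be the reverse of the later one.

Fourth, fill your five groups using those hints, each peptide's record of assembling, and a spread of peptide types. Make sure apparent monomers are represented, and prefer small or shielded scaffolds in a tie.

Finally, immunize with an unfused control of identical boundaries, matching dose and adjuvant. Choose the winner from receptor blocking, antigen titers and anti-scaffold titers. Dissociation and retention have little evidence behind them as predictors, so plot both against your serum results before relying on them for another panel.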